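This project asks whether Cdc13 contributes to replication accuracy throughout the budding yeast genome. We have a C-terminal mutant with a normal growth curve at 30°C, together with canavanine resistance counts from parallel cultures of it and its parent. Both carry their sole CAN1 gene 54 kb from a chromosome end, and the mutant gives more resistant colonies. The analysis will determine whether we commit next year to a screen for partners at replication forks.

The decision will rest on a new reporter placed well beyond 90 kb. The existing one cannot demonstrate a genome-wide role, because uncapping alone could raise its rate about fourfold. Normal growth is compatible with a subpopulation whose mutation-prone single-stranded DNA extends past 70 kb.

We will compare both genotypes with CAN1 at 30, 54, 75, 100 and 250 kb. The last site allows for longer reach, as the expected range has little support beyond one allele and arm.

Each strain will contribute twenty-four cultures to help resolve small effects. Growth will be at 30°C, with maintenance and selection at 23°C. Reporters on dispensable ends will carry linked ADE2, and red colonies on low adenine will be tallied separately as arm losses. We will calculate μ = f/ln(Nμ), where f denotes mutant frequency and N final cell number, and report medians with 95% confidence intervals.

An increase that fades inward, requires REV3 and accompanies Ddc1 foci will be attributed to telomeric resection. We will proceed with the screen only if a clear increase persists at the innermost site.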